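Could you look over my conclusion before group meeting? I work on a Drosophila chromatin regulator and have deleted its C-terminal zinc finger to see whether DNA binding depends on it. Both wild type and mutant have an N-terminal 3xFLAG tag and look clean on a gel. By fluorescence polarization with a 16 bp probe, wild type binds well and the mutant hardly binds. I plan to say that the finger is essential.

Hold off on "essential". FLAG may interfere with another DNA-contacting patch, which wild type can do without but your mutant cannot. Prepare both proteins without tags, or failing that, move FLAG to the C terminus of both. Measure each pair on your probe and on 20, 40 and 60 bp DNA, comparing mutant KD divided by wild-type KD. Longer DNA permits additional contacts, so length, like tagging, can change which protein wins. Give the untagged pair the final say, and keep your wording only if the mutant fails to bind under every condition.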